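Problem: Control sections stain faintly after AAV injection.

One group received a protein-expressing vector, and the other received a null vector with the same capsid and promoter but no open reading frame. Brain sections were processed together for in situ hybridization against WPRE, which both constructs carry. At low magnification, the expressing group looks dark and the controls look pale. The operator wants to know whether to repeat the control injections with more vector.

Likely cause: Pale staining is expected from a successfully delivered null. Its RNA tends to remain in puncta, whereas coding RNA fills the cell. Nuclear retention or faster decay probably explains this, even when export elements are present. A null can remain paler at a higher dose, and even beside a vector that kills neurons, so darkness cannot establish which group received more.

Procedure:

1. Hold off on reinjection. Extra null vector can provoke some gliosis.
2. Verify both titers by droplet digital PCR, as qPCR values may differ from it about twofold.
3. Record before analysis that unequal density is acceptable. Remove shared intensity cutoffs and any normalization of outcomes to staining.
4. Reset detection using pilot sections and uninjected tissue until single puncta register above background. Settings chosen for filled cells may overlook them.
5. On serial sections, draw a boundary around the territory holding labeled cells. Calculate coverage = territory area inside the target / total target area. This is the main delivery check. Do not substitute positive-pixel area, which depends on cell filling.
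6. Document each construct's pattern under high magnification with a nuclear counterstain. Reserve densitometry for comparisons within a construct.
7. If equal delivery must be shown numerically, measure tissue vector DNA at a time before degeneration starts.

Interpretation: Faint puncta across the target are consistent with a good injection. If label is missing or lies elsewhere, examine the injection and the assay. Any higher-dose null group should show a wider labeled territory.

Limits: Support for this pattern is thin and provides no correction factor. The mechanism has not been measured directly, and the threshold, coverage and DNA checks have not been validated for this purpose. Comparing staining with early vector DNA will test the expectation for your constructs. Do not use it to explain away a pale protein-coding control.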